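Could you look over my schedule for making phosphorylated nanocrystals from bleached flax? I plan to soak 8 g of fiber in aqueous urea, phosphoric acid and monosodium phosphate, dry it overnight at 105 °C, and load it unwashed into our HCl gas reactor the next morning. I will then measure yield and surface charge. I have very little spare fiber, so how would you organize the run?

Extend the oven step to 72 hours at 105 °C, and move your reactor booking to match. That step is a cure, and it continues long after the initial drying. Unwashed cotton given a shortened cure with your reagents blackens almost instantly and irreversibly in HCl gas at room temperature, whereas cotton cured for three days does not. The behavior is known for cotton, but flax may share the risk, so start from the cotton procedure.

Mix the fiber, counted as anhydroglucose units, with phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7. Vent the oven throughout the cure. Leave the flax in even if it seems dry the next morning, since urea is itself a white solid and you cannot see whether it has gone. Slight surface browning is acceptable.

Afterward, blend the solid and let it absorb room moisture. For cotton, about 6.5 wt% moisture in the whole mixture works with four hours in 1.1 bar HCl at room temperature.

If the oven starts on Monday, book the reactor for Thursday.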